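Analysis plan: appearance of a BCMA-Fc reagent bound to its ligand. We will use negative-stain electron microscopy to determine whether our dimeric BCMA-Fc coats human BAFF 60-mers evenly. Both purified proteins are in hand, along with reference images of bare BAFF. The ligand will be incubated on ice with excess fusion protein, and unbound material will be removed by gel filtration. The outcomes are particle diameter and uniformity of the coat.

Any cold pellet will be retained. With the related fusion atacicept, BAFF 60-mer precipitates almost wholly on ice yet returns as intact, coated particles at room temperature, so analyzing only the supernatant could falsely suggest failed binding. This is unconfirmed for BCMA-Fc, so we will first chill and rewarm an aliquot. If it clouds and clears, we will dissolve the pellet in binding buffer and perform gel filtration, both at room temperature, keeping fractions unchilled. Dilution, extra receptor or a monovalent binder will be tried only if warming fails.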